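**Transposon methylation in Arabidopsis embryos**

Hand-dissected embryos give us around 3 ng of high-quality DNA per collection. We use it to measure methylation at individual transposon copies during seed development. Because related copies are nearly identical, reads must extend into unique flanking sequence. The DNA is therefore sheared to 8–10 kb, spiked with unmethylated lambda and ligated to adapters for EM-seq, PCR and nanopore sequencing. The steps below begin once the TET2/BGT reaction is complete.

1. Elute from the cleanup beads in just 6.6 µL, to leave room for formamide.
2. Bring the volume to 20 µL with 13.4 µL formamide. At two-thirds formamide, DNA melts nearly 30 °C lower than at the kit's 20%.
3. Hold at **80 °C for 10 minutes**, then cool on ice immediately. The kit's 85 °C treatment yields less library, probably because heat cuts long strands, and no amount of PCR restores a severed template.
4. Pipette the deamination reagents directly onto the sample, to 100 µL total. APOBEC remains active, so an extra purification would only waste DNA.
5. After deamination, purify and amplify with KOD One, since templates are long and contain uracil. Use 0.9 volumes of ProNex beads to remove short products, which map ambiguously.
6. Measure conversion on lambda, because plants methylate non-CpG cytosines.

Support for these conditions is narrow and may not carry over fully to plants. Before committing embryos, try both treatments on 3 ng portions of seedling DNA, and compare duplication and cytosine coverage after downsampling to the same depth.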